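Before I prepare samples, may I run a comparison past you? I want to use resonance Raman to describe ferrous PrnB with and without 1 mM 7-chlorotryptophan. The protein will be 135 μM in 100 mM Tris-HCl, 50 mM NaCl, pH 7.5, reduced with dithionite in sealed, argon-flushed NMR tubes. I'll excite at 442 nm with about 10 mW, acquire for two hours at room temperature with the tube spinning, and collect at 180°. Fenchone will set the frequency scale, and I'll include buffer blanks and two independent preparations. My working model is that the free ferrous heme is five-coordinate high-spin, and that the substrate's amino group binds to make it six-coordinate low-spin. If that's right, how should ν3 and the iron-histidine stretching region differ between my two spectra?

Let me start with ν3, which tracks the size of the porphyrin core. High-spin ferrous iron expands the core and puts that band near 1470 cm⁻¹. Adding an amine as the sixth ligand and going low-spin contracts the core, which should raise it by roughly 20 cm⁻¹. Meanwhile, ν4 should stay around 1355–1362 cm⁻¹ in both samples, confirming that they remain reduced.

The iron-histidine stretch is well enhanced at 442 nm in five-coordinate ferrous heme, where the iron sits out of the plane. Once the iron moves into the plane in a six-coordinate complex, that enhancement is essentially lost.

Could the laser knock the amine off and make the two samples look alike? Amine ligands generally rebind ferrous heme very quickly, and with 10 mW on a spinning tube, I wouldn't expect an appreciable photolysed population. Your wavelength does favour the high-spin form, so any unbound protein may leave small residual bands, but the new low-spin ν3 would still be diagnostic.

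So, if your model is right, free PrnB should show ν3 at roughly 1470 cm⁻¹ and a clear iron-histidine band somewhere around 200–230 cm⁻¹. With 7-chlorotryptophan, ν3 should move to roughly 1490–1495 cm⁻¹, and the iron-histidine band should disappear or weaken greatly, even though the histidine remains bound.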